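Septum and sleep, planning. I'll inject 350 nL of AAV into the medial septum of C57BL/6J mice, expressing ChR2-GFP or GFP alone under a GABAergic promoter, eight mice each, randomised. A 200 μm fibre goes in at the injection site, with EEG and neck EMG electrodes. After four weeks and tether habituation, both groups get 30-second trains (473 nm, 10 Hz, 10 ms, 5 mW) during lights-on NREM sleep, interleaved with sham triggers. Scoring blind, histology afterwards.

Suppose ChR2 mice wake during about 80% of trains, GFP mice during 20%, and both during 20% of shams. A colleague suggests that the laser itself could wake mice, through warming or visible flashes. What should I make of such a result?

Warming depends mainly on average power. Pulses of 10 ms at 10 Hz give a 10% duty cycle, so 5 mW averages 0.5 mW, or 15 mJ per train. Heat spreads from the illuminated region within seconds, limiting the rise to roughly a tenth or a few tenths of a degree. That is unlikely to wake a mouse reliably.

Visible flashes could escape from the ferrule, although they are less conspicuous with the lights on. To explain the result, flashes or heat would have to add about 60 percentage points to the probability of waking. The GFP mice receive the same light through the same implant, yet wake during 20% of both trains and shams, so the observed effect of light alone is about zero. The matching sham rates also argue against ChR2 mice simply being lighter sleepers.

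The colleague's concern is therefore answered by the controls already planned. With expression and fibre placement confirmed histologically, the result supports the conclusion that ChR2 activation of the targeted medial septal GABAergic population promotes waking from NREM sleep, raising its probability within 30 seconds from about 20% to 80%.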